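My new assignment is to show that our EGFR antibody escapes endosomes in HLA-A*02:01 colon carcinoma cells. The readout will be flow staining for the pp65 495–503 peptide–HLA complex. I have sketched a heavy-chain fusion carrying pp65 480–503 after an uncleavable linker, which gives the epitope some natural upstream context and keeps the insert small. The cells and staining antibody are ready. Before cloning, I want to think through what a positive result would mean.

With 480–503, it could mean nothing. That fragment ends at the anchor residue, so it can load surface HLA without entering the cell, even with my uncleavable linker. I should clone about 480–516 instead. Those 13 native residues block outside loading and make the signal depend on cytosolic proteasome cleavage. I must not skimp, because processing needs at least seven, and 13–16 is preferable. The lengths come from just one antibody platform, so I will try several near 4 µM, requiring staining after 18 hours at 37 °C and none after 3 hours at 4 °C.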